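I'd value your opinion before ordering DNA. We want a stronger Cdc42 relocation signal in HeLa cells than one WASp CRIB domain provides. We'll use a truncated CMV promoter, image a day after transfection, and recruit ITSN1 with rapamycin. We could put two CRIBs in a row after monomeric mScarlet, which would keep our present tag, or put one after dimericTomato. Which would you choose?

Both designs bring two binding sites into one particle, so ask what else gets bound more tightly. Multiplying sites can magnify a minor affinity along with the useful one, and for a relocation sensor, any gain in resting membrane attachment spoils the starting point.

With WASp, that minor affinity is probably for phosphoinositides, though the link hasn't been demonstrated. You would risk overestimating basal Cdc42 activity and underestimating the rise after rapamycin.

Counting sites can't tell you which of your designs suffers more. That comes from observation, admittedly limited: two WASp CRIBs in a row go to the plasma membrane of unstimulated HeLa cells even with a weak promoter, whereas pairing them through a dimeric tag partly prevents this.

Order the dimericTomato fusion. It gives around 30% cytosolic depletion, about twice the single-domain response. If you must keep mScarlet, place it between the CRIBs and expect nearer 20%. With either, choose dim cells and inspect their edges against a free fluorescent protein control before stimulating. Then record for five minutes and confirm that the membrane-to-cytosol ratio climbs.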